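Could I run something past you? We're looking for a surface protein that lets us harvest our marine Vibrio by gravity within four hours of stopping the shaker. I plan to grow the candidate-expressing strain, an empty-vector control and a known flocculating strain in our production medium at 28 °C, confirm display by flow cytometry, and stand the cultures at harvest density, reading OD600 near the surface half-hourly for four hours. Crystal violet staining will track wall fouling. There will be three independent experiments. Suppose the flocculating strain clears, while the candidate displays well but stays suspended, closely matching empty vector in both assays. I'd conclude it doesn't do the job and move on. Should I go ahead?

What matters here is whether a protein that would work in your harvest could look inactive in this test. Surface adhesion can depend strongly on salt, pH and cell density, so a negative in dilute buffer would be hard to trust. You are using production medium at harvest density over the actual four-hour window, however, so any such limitation would also apply to your process.

Failed expression is another possibility, but flow cytometry addresses it. Display does not prove correct folding, and capsule or lipopolysaccharide could mask a binding surface while leaving the detected epitope accessible. Likewise, swimming could keep Vibrio suspended or work against weak aggregation. These might explain why the candidate failed, but none would make this construct useful in your strain.

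The readout could mislead if cells left suspension by sticking to the vessel, although that would mainly create a false success, and you are tracking it with crystal violet. Small aggregates might also form without changing the surface OD. Single cells sink at very roughly a millimeter per hour or less, so useful harvesting needs large flocs, and clumps too small to clear even the top layer would not help in a deeper tank. Meanwhile, clearing by the known flocculating strain would show that your vessels and sampling allow settling to be seen.

None of these risks undermines the decision you want to make, so go ahead as planned. If the candidate displays well and tracks the empty vector while the positive control clears, I would be confident that it does not deliver four-hour gravity harvesting under your production conditions. Moving on would carry little risk of discarding a useful construct.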